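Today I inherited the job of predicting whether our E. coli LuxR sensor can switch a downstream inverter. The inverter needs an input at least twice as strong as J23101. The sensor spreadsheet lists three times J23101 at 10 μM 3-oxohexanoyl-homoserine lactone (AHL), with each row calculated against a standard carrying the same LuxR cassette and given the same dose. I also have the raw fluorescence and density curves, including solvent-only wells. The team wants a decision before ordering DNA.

Three against a threshold of two looks comfortable, but only if the unit stayed fixed. This standard had both LuxR and AHL, which together can repress J23101 while growth looks normal. Losing a fraction r inflates the ratio by 1/(1 − r). A loss of just one third would erase our margin, and more is plausible at this dose.

I need to rebuild the input curve first. I will subtract backgrounds, average S = (dF/dt)/OD over exponential growth, and divide the sensor's S at every dose by the S of the solvent-only standard. I must also confirm that the inverter's threshold was measured against J23101 without activated LuxR.

The evidence for this repression is too thin for me to assume its size here. The dosed standards will serve only to estimate it, as r = 1 − S(with AHL)/S(without AHL). If they dropped, I will ask for LuxR-free and PlacIQ controls to see whether the loss is specific. I will approve the order only if the recalculated sensor output clears two by more than its uncertainty.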